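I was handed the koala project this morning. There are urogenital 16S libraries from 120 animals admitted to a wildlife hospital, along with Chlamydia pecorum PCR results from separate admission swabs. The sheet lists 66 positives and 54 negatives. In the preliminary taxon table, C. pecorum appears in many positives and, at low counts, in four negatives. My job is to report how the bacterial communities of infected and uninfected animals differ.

I should retest those four animals on separate specimens before letting them serve as controls. My first impulse was to delete their reads, since PCR detects far fewer organisms than sequencing needs. But PCR can only detect what the admission swab picked up. A light or patchy infection could have escaped it, and deleting the reads would hide infected koalas in my uninfected group.

First, are four misses plausible? The infected share of negatives is p(1−Se)/[p(1−Se)+(1−p)Sp]. My prevalence, p, is about 0.55, and I will take specificity, Sp, as 1. I don't know the clinical sensitivity, Se, so I will try 0.95 and 0.90. These give about 6% and 11%, or three to six animals. I don't need contamination to explain four.

Next I will make sure our reference database assigns the C. pecorum variants, and search all 120 libraries for them. I will also look at the blanks and plate map. Comparable reads in blanks, or reads clustered around heavily infected samples, would point back toward contamination.

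Then I will extract separate specimens from every negative animal with reads and run species-specific qPCR in replicate. Blanks and koalas negative by both methods go on the same plate. If those koalas amplify about as often, my confirmation means little.

Confirmed animals become infected in my metadata, and I will keep the admission labels for a sensitivity analysis. Upper-tract status gets its own column. Where it is unknown, the animal stays in the main comparison but out of any analysis of spread.

PCR-positive animals without reads remain positive, because sequencing is less sensitive overall. Finally, I will check that read abundance rises with qPCR load among the infected.

The support for this approach is slim and comes from human chlamydia, so I cannot assume how many koalas will confirm. Nor will finding DNA prove that the organisms were alive.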